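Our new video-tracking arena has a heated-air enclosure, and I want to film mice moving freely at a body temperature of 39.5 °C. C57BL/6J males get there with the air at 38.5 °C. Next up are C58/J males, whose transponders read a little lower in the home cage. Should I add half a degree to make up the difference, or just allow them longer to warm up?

Turn the enclosure down to 33.5 °C before any C58/J mouse goes in. Despite their lower home-cage readings, these mice reach 39.5 °C in air about five degrees cooler than C57BL/6J requires. Your current setting already takes them past 40 °C, so both of your options risk overheating. Their hyperactivity might contribute, but that is untested.

Try two or three first, reading their transponders every five minutes, then at least every twenty once the values stop moving. If they settle too low, nudge the air up by 0.5–1 °C and let them settle again. Ease it down as the hottest approaches 40 °C. Pull out and cool a mouse at 40.5 °C or if it shows distress, and have your vet approve those cutoffs.

Film the main cohort once each pilot animal stays within half a degree of target for a full session. That check matters because 33.5 °C comes from just one lab's chamber. Approach any further strain from below as well, and list each air setting in your methods.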